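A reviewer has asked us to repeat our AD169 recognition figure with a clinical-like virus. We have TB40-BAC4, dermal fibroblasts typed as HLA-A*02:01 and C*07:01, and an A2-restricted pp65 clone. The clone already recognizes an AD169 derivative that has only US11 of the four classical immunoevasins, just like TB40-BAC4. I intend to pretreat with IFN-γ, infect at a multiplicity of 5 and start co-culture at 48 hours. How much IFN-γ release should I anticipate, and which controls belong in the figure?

Be prepared for no release above uninfected targets, even after pretreatment. Matching the immunoevasins does not match the antigen supply. The apparent resistance of pp65 to US11 in your derivative probably reflects AD169's exceptional pp65 load. With less pp65, US11 alone seems enough to prevent detectable A2-restricted recognition on your schedule.

Build the figure so that a negative result can be interpreted.

First, obtain fibroblasts carrying both A*02:01 and C*07:02, plus a C*07:02-restricted IE-1 clone. A*02:01 is sensitive to US11, whereas C*07:02 largely resists it, so this clone can show that the infected cells remain recognizable. Your C*07:01 line cannot substitute.

Second, give the targets 300 U/mL IFN-γ for 72 hours before infection to strengthen the HLA-C response. Wash them before adding T cells.

Third, test both clones against uninfected, peptide-loaded, AD169-infected and TB40-BAC4-infected cells of that one line. Put the pp65 supernatants from TB40-BAC4 wells into the ELISA neat, and titrate only the positive controls.

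Fourth, plot (infected − uninfected) / (peptide-loaded − uninfected). If pp65 sits near zero while its peptide control and the HLA-C response work, report poor presentation of that epitope under these conditions. If both clones see only peptide, stain for IE-1 to check infection. Naming US11 as the cause would require a matched TB40-BAC4 lacking it.

Finally, test how far your result extends. This loss rests on limited evidence, and other laboratories do obtain pp65 responses to clinical-like strains, for example with highly active lines or with engineered T cells present from infection. Using a single stock, try earlier addition, another dose and another effector, one change at a time. None is certain to give a signal, so state the conditions in the legend.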